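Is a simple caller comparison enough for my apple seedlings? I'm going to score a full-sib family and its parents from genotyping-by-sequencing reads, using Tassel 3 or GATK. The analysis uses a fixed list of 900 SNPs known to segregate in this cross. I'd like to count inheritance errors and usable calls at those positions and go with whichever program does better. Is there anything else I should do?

That is enough, and the reason is your list of positions.

The time to worry is when you let a caller discover SNPs in an F1 family and keep everything it reports. In cassava, Tassel 3 can then return some 30 times as many false SNPs as GATK 3.4, despite a genotype quality (GQ) threshold of 99 versus 20. Those extras are at sites that appear not to vary in the family at all, so a comparison of segregating markers overlooks them. All 900 of your positions are known to segregate in this very cross. Whatever either program does at monomorphic sites cannot affect your analysis.

Start by running both programs on the same reads against the same reference. Remove any seedlings that don't belong to the family, and extract your listed positions from each output.

Next, apply a series of GQ thresholds, setting genotypes below each threshold to missing. Each time, keep the markers that still have calls in roughly 80% of the trees or more.

Then count the impossible genotypes. Where one parent is heterozygous and the other homozygous, any minor-allele homozygote is an error. Where both are heterozygous, the seedlings can have any genotype, so count homozygous calls in the parents. If your list doesn't give the cross type, treat a minor allele frequency up to 0.37 as the first kind and anything higher as the second. A miscall that is still a legal genotype won't appear in either count.

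Finally, total the retained genotype calls at each threshold. A GQ value doesn't mean the same thing in the two programs, so pair up thresholds that leave about the same total and compare errors there.

Pick the program with fewer errors at the number of calls you need, and score your seedlings with it.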